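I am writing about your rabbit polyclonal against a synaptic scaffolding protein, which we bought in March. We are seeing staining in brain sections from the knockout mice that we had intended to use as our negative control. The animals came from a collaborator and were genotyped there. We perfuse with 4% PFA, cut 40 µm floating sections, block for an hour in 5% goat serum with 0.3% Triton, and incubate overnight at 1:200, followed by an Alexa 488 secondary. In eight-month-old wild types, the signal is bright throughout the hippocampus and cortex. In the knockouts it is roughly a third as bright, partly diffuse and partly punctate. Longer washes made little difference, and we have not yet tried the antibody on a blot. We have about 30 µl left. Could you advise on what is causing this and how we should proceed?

My best bet is off-target binding at 1:200, with lipofuscin, which is common by eight months, contributing the puncta. However, some signal could be real, because many scaffolding protein knockouts retain shorter isoforms.

Start with a knockout section given no antibodies and another given secondary alone, imaged at your usual settings. Signal in the first is autofluorescence, anything extra in the second comes from the secondary, and the remainder comes from the primary.

1. Off-target binding should fade faster than specific staining on dilution. Compare both genotypes at 1:500, 1:1,000 and 1:2,000 for 48 hours at 4°C, which uses just 3.5 µl at 500 µl per well. If the secondary contributes, use a highly cross-adsorbed one at 1:1,000.

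2. Lipofuscin appears as granules in cell bodies that fluoresce in several channels. Quench it after staining with TrueBlack, or with 0.1% Sudan Black B in 70% ethanol for 10 minutes.

3. Residual protein is likely if the puncta are fine, follow the wild-type pattern and sit beside a presynaptic marker such as synaptophysin. Ask your collaborator which exons were deleted and compare them with the immunogen region. If an isoform retains that region, these mice cannot serve as a negative control for this antibody. Also ask whether the line is a gene trap, since splicing around the cassette can leave some normal protein even in mice with a strong phenotype. RT-PCR between the exons flanking the insertion will check for this.

4. A genotyping or labelling error is less likely, but heterozygotes could give reduced staining, so regenotype any spare tissue.

If staining persists, blot 20 to 30 µg of unfixed cortical lysate from each genotype, starting at 1:1,000. A full-length band at reduced strength suggests a heterozygote or leaky allele. Other bands in the knockout could be isoforms or unrelated proteins, which RT-PCR across the retained exons will help distinguish.

For stubborn cross-reactivity, preincubate the diluted antibody overnight with spare knockout sections, once you have excluded residual protein. The fallback is an antibody against the deleted region or, for a leaky trap, control tissue from a verified deletion line. I would skip peptide blocking, since it can remove cross-reactive staining along with the real signal.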